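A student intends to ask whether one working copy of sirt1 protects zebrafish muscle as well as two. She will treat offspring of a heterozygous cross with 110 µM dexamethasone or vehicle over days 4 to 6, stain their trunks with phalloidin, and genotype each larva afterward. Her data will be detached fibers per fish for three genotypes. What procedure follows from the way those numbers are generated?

Write the expected count as N × p, where N is the number of fibers examined and p is the chance that a fiber has detached by fixation. At rearing temperature, p stays close to zero after this course, even with atrophy genes induced. All three genotypes could thus give nearly empty score sheets, whatever their vulnerability.

To obtain countable events, she needs to raise p. An hour at 39 °C at the end of dosing does so modestly in treated wild types and further in sirt1 mutants. This makes it a usable test for her heterozygotes, although its superiority to direct fixation for separating genotypes is unproven.

Since p now depends on both drug and temperature, she needs four arms: drug and vehicle, each at 39 °C and 28.5 °C. She should keep larvae awake, fix promptly, and score the same somites before learning genotypes. Damage in vehicle-treated wild types calls for shorter heating.

These counts leave open whether exertion or heat itself loosens fibers. She should compare heated drug-minus-vehicle differences across genotypes, show the unheated counts alongside, and call the outcome susceptibility under heat challenge.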